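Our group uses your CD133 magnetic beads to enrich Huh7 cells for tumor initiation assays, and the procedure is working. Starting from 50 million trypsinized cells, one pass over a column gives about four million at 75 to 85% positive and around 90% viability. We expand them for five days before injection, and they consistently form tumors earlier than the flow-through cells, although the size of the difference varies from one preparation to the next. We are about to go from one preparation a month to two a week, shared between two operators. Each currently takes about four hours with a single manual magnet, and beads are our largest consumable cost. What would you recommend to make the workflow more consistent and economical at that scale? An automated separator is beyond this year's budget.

I'd first standardize the five-day expansion, since CD133 positivity drifts in culture and could explain much of the variation. Use one cell bank, fix the passage range, seeding density and feeding schedule, and stain both fractions on injection day.

To save beads, sort only as many cells as your injections require. Then compare full, three-quarter and half bead doses on one split harvest, keeping the lowest that preserves purity and yield.

A second manual magnet or multi-position stand lets you run columns in parallel. If injection dates can align, one session could supply both weekly cohorts, though a shared harvest counts as one biological replicate.

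Have both operators process a split harvest once with matched trypsin and labeling times, then alternate them across experiments. Reserve one bead lot and request volume pricing.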